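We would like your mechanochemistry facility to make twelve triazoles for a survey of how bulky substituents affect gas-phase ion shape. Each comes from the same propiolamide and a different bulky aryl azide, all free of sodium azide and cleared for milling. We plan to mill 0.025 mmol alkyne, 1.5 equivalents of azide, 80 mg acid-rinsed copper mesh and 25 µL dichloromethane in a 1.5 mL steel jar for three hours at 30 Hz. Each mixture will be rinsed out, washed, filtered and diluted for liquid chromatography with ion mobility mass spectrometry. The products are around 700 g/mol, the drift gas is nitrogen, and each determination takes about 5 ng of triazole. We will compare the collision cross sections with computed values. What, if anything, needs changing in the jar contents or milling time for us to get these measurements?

Our first worry might be that bulky azides react slowly and copper mesh supplies little active catalyst, so let's see how much product we need. Full conversion gives 0.025 mmol × 700 mg/mmol = 17.5 mg. Even a 0.1% recovered yield gives 17.5 mg × 0.001 = 17.5 µg, enough for 17,500 ng/5 ng = 3,500 determinations. We could have a dreadful preparative reaction, or lose some dichloromethane from the jar, and still have plenty.

Could leftover starting material spoil the measurement? We separate by chromatography and then select by mass, so it shouldn't. Copper and iron could form adducts, but washing, filtering and chromatography should remove most of the metal, and any such adducts have different masses. An amide bearing a triazole should also ionise readily.

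Identity deserves more thought, because a propiolamide can react with an azide without copper, giving both 1,4 and 1,5 triazoles of identical mass. If catalysis were very poor, we might risk comparing the wrong isomer with our calculation. However, the copper route strongly favours the 1,4 product, and the uncatalysed reaction of this kind of alkyne generally favours it too. Any 1,5 product should therefore be the smaller peak, and we have both retention time and mobility to separate it.

Could milling destroy the azides first? Some loss is possible, but they are cleared for milling and present in excess, and we would need almost complete failure to run short. Nor will low conversion alter the cross section of the ions we select. Extra catalyst or longer milling would mainly buy us material we don't need.

We should keep the jar contents and the three hours as planned. We can be quite confident of getting measurable triazole from all twelve, even if yields from the most hindered azides turn out to be low.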